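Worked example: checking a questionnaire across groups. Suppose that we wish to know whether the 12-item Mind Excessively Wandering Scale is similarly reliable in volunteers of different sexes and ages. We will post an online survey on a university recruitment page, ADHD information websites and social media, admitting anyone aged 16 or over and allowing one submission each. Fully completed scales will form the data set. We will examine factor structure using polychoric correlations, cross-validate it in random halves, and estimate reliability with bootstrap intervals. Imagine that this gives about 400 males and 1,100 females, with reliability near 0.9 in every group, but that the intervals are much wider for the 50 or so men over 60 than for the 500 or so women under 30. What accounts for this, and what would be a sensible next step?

The precision of a reliability estimate depends heavily on how many people contribute to it. Standard errors shrink roughly with the square root of sample size, so a group of 50 should have an interval about three times as wide as a group of 500. For a 12-item scale with reliability near 0.9, rough 95% intervals would be 0.85 to 0.93 for the older men and 0.89 to 0.91 for the younger women. Polychoric correlations can widen the smaller group's interval further, because rarely chosen response categories leave sparse cells in the bootstrap samples.

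One possible concern is that keeping only complete scales removed older men disproportionately. For this to explain a tenfold imbalance, however, about nine in ten older men would have had to be excluded while nearly all younger women finished. That is implausible for twelve short items. Even completion rates of 80% and 95% would change the relative interval width by only about 9%. Comparing exclusions by group is easy if partial records were kept, but the likelier source of the imbalance is recruitment, since university pages, social media and volunteer surveys tend to draw younger people and women.

A second possibility is that the scale works less consistently in older men. Substantially lower reliability would widen the interval, but it should also lower the point estimate, which is near 0.9 in every group.

The wider intervals are therefore accounted for by the small number of older men, and indicate lower precision without suggesting poorer reliability. A sensible next step is targeted recruitment of men over 60, for example through retirement associations, community groups or general practices, using the same questionnaire. Reaching about 200 would roughly halve the interval width and allow a more informative direct estimate of the difference in reliability between groups.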